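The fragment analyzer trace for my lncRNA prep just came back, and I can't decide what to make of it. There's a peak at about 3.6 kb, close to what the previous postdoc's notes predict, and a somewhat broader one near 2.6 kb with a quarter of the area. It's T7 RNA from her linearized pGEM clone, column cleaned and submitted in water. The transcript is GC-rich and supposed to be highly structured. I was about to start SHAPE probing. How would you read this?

I'd hold off on SHAPE until you know whether the 2.6 kb peak is a folded form or a shorter RNA, since either could give you a mixed profile. There are three main possibilities:

- Incomplete denaturation is my first guess, given the broad peak and GC-rich RNA submitted in water. Ask whether the facility heated it, though very stable structures can survive their routine treatment.
- T7 may be terminating early, either in the insert or in the vector. Check where the clone was cut and whether the lncRNA itself is really 3.6 kb. A distant site such as ScaI can add nearly 2 kb of pGEM, including the replication origin, which can stop some of the polymerases, so both peaks could carry vector sequence. If the origin lies before the cut and about 2.6 kb downstream of the promoter, this becomes the likeliest cause.
- Cleavage at a sensitive site is less likely, unless you also see a fragment near 1 kb. General degradation would give a smear.

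The quickest test is to heat an aliquot in at least 50% formamide with EDTA at 70 °C for five to ten minutes, chill it, and run it on a formaldehyde gel with an RNA ladder. Run the template on a DNA gel too, and get whole-plasmid sequencing, since inherited clones can contain deletions.

If you get one band and its length matches the insert, go ahead. Optimize refolding and magnesium concentration until a native gel shows one main species, or use native purification by size exclusion if it won't refold uniformly.

If the map shows a vector tail, remake the RNA whatever the gel shows, because the extra sequence can alter folding. Cut just after the insert, leaving a blunt end or 5' overhang, or use a PCR template covering only the promoter and insert.

If a shorter RNA persists from a correct template, try transcribing at 30 °C with fresh reagents and RNase inhibitor, and gel-purify the full-length species if necessary. Another cleanup column won't separate the two.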